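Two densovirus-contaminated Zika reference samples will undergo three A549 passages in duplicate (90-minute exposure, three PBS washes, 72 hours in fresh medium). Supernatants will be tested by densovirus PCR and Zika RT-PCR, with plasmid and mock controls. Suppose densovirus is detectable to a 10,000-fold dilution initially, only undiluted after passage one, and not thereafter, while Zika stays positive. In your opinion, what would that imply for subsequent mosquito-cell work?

I picture a densovirus particle landing on an A549 monolayer. Over 90 minutes it may stick or be taken up, but most of its neighbours leave with the inoculum and three washes. Its tough capsid can survive the next 72 hours, yet a mosquito densovirus is not expected to replicate in human cells. Whatever drifts back into the medium faces the same losses at the next transfer. Zika, meanwhile, replicates in A549 cells and is replenished each round.

My main worry is that a few particles could survive below the PCR limit and rebound in mosquito cells. How many would be left? The first passage lowers the signal roughly 10,000-fold, to about the detection limit. Two similar passages would put it roughly a hundred million times below that limit. Even if each later passage removed only 99%, a rough detection limit of a thousand copies per millilitre would become 0.1 copy per millilitre, and only a fraction of genomes are infectious. Persistence would need clearance to nearly stall, and I see little reason for that when each round brings fresh cells and fresh washes.

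Could the Zika signal also be just leftover inoculum? Its particles experience the same washes and are less stable at 37 °C. Staying positive through three passages while the hardier virus disappears is much better explained by productive infection. That signal also argues against a general extraction failure, while the plasmid control shows that the densovirus PCR works.

I would take the result to mean that both samples have very probably been freed of densovirus while retaining replicating Zika, and that the third-passage material is suitable for mosquito-cell work. I would not expect a rebound. I'd titre the stocks, use mosquito cells known to be densovirus-free, and run the PCR on the first such culture as a sensitive confirmation.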